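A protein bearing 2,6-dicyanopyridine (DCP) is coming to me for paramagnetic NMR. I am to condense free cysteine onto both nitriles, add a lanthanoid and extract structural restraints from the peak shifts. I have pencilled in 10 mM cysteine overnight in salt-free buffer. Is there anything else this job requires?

The shifts come from metal held by the finished tag, so my restraints depend on two condensations. My pencilled conditions deliver neither on GB1, and including 300 mM NaCl delivers just one. Both take only 30 minutes with 0.5 M cysteine plus 300 mM NaCl, a combination that is also effective on ERp29 and maltose binding protein. I am crossing out the overnight step and using that mixture at pH 7.5. I will start the NMR work once intact mass puts the product 208 Da above the DCP-protein.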